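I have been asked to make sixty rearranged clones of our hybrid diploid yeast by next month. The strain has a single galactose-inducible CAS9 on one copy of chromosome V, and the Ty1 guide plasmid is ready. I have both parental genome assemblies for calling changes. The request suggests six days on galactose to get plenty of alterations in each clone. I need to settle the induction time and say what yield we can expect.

Six days would mostly leave me cells that had lost CAS9. They should still be altered, since cutting probably causes that loss, but they would then stop changing. I should therefore expect about three alterations each, aneuploidy aside, just as from a short pulse, with only about one cell in a thousand surviving. I'll induce for three hours and switch to glucose. Any clone missing CAS9 stays in, with that loss tallied separately. The evidence is slim, so I'll sequence a few clones before promising a yield.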